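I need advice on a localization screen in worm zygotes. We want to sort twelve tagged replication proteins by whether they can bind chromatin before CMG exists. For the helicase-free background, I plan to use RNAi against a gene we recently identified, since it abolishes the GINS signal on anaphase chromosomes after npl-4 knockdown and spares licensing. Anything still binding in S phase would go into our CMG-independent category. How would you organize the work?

Your evidence for a helicase-free background comes from anaphase, whereas your screen concerns S phase. Removing an activator can also empty mitotic chromosomes under npl-4 RNAi, while leaving plenty of inactive CMG earlier. Proteins that bind it would then be wrongly filed as independent.

Validate the background before screening. Omit npl-4 RNAi, and follow GINS and histone in the female pronucleus from the moment meiosis II finishes. Both assembly and activation failures keep these chromosomes condensed longer, because opening them depends on unwinding. Compare chromosomal GINS with the surrounding nucleoplasm, using untreated worms, cdc-45 RNAi and activation-delayed mcm-10 deletion worms to set your thresholds.

Should the chromosomes stay compact without GINS, despite a normal nuclear pool, your knockdown blocks assembly and suits the screen. Should GINS remain on them, check for CDC-45. Finding both suggests that you have inactive helicases, so use cdc-45 RNAi as the background instead.

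Then image all twelve proteins in that same early window, including an activation-delayed condition to reveal those that bind only briefly.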